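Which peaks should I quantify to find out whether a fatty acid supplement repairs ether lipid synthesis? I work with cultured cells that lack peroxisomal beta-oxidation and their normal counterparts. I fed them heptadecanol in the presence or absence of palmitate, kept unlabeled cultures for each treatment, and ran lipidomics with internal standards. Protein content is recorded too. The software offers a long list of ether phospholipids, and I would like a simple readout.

Base your answer on the ethanolamine lipid PE(O-39:7), and list the choline lipid PC(O-37:4) independently. Avoid merging them. Palmitate suppresses ether PC labeling in normal cells and fails to lift it in deficient cells, even when their ether PE is nearly restored.

Scale each peak to its class standard and protein, then deduct the equivalent unlabeled culture. Repair means that the deficient cells' PE signal increases toward normal, considering both supplemented and unsupplemented references. This guidance comes from limited HeLa work, so plot both classes to see whether yours behave similarly.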